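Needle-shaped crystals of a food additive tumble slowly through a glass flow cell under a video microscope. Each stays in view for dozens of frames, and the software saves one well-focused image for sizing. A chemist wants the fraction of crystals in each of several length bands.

A thin needle of length L, inclined by θ from the image plane, projects a length of L cos θ. Modestly inclined needles can still look flat, so single images shift counts toward shorter bands. Projection approaches L as θ approaches zero. Therefore, track each crystal and measure its most broadside sharp frame, where it appears longest. Compare these assignments with the software's to learn how large the effect is in this cell. If only snapshots survive, widen the bands and report that lengths probably remain underestimated.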